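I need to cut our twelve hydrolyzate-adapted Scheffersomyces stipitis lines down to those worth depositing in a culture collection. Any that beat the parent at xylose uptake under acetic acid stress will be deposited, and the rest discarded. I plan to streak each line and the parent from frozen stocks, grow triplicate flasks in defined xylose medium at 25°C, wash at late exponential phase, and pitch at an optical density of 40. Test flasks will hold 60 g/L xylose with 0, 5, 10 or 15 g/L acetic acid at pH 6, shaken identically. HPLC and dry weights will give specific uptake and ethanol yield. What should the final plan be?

Discarding is irreversible, so my main concern is missing a line that really is better. At pH 6 only about 5% of the acetic acid is undissociated, but that is still roughly 0.8 g/L at the top dose, probably enough to stress the parent, and the dose series will show it. An optical density of 40 will make the flasks oxygen-limited, which could narrow differences in uptake. However, this yeast ferments under oxygen limitation, shaking is matched, and dry weights account for differences in cell mass. Starting from frozen stocks in defined medium should also remove any temporary acclimation.

The preculture bothers me more. A dense pitch grows little, so it largely measures the machinery the cells bring with them. That is a fair test if the improvement lies in running an established xylose pathway under acid stress. But my lines were adapted to hydrolyzate, where glucose is normally used first and represses xylose utilization. There, cells have to make their xylose transporters and enzymes while already exposed to acetic acid, and selection may well have improved that switch.

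Growing everything on xylose completes the switch in advance, without acid, for the parent too. A line that takes up xylose far better after glucose could then tie with the parent, with tight triplicates and nothing to warn me. I don't know that any of the twelve is like this, but it is plausible enough that I shouldn't discard on this screen alone.

I'll run the screen as planned and deposit the lines that win. Before discarding any others, I'll retest them alongside the parent from glucose-grown precultures, washed and pitched identically into 60 g/L xylose with 10 g/L acetic acid, in triplicate, measuring uptake from the moment of pitching so that the lag counts. Lines that beat the parent there get deposited too, and only those that fail both tests go.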